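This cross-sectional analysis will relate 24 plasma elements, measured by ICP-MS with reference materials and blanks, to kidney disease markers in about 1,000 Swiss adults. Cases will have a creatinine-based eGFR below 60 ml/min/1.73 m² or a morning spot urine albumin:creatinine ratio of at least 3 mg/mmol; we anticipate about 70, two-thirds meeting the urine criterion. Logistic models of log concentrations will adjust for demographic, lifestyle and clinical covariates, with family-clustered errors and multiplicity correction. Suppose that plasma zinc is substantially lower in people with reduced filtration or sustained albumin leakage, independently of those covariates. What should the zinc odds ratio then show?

Following the zinc first, most of it circulates bound to albumin, and its concentration shifts with meals and time of day. During collection it can gain zinc from stoppers or haemolysed cells, after which ICP-MS measures the total regardless of carrier. Blanks and reference materials cover the analytical steps, though not the blood draw. Collection errors would have to be large or differ by kidney status to erase a substantial deficit, and nothing suggests that here. Zinc lost with urinary albumin could help explain the deficit, but that would affect the causal interpretation without removing the association.

The urinary albumin takes a less steady route to your final number. Leakage varies with exercise, posture and infection, and the creatinine denominator depends on muscle mass, so one morning sample will label some people as cases who have no sustained leakage. About 47 of your 70 cases meet the urine criterion. If roughly a third to a half of those were transient and had normal filtration, you would have about 15–25 misclassified cases. Assuming their zinc is ordinary, the case-control difference would shrink to roughly 65–80% of its true size. Missed cases would barely shift the mean of about 930 controls. Reversing the association would require the transient cases to have markedly high zinc, which is implausible.

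For scale, a true deficit of 0.8 standard deviations would become roughly 0.55–0.6, against a standard error near 0.13. That gives an odds ratio around 0.55–0.6 per standard deviation and would probably survive correction for 24 tests, although a deficit half that size often would not.

You should therefore see an odds ratio below 1 per increase in log zinc, somewhat closer to 1 than with confirmed persistent disease. Report it as lower zinc being associated with kidney disease markers, without implying which came first.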